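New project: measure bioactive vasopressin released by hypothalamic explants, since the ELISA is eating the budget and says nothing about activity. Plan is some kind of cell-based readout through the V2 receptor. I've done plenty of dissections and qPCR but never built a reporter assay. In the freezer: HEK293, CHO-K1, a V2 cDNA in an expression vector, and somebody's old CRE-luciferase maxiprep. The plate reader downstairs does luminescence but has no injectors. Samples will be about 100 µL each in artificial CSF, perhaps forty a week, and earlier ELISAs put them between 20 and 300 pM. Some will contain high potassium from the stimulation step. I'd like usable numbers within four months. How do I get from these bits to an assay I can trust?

Your parts should do it. V2 raises cAMP, CRE-luciferase reports that, and a glow substrate needs no injectors. The main risk is sensitivity, because a fourfold dilution leaves your samples at 5 to 75 pM.

- In weeks 1 to 3, sequence both plasmids, test the cells for mycoplasma and get a first curve. Transfect HEK293 in a six-well dish with about 2 µg reporter and 0.2 µg V2 per well. Next day, replate 30,000 cells per well in white, poly-D-lysine-coated 96-well plates. The following day, give 0.3 pM to 10 nM vasopressin in serum-free medium with 0.1% BSA for five hours, then read.
- If that curve falls short, start a stable V2 pool straight away. Transient cells can understate sensitivity even after DNA titration, probably because plasmid uptake is so uneven. Use your vector's mammalian marker or a selectable Sleeping Beauty transposon plus transposase, and select for two to three weeks.
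- In weeks 4 to 7, titrate receptor DNA and try 100 µM IBMX. Test any stable pool alongside, with the reporter transfected, since a gain isn't guaranteed for V2. Choose whatever best separates 5 pM from blank, aiming for over three standard deviations. Try CHO-K1 if the baseline is high. Then freeze a large transfected batch in single-use vials for consistency.
- In weeks 8 to 11, validate with 25 µL sample in 100 µL total, which allows triplicates. Make standards in the same artificial CSF and equalise potassium across all wells, since it may affect the response. Aim for 80 to 120% spike recovery, dilutions parallel to the standards and between-day CVs below 20%.
- In weeks 12 to 16, run real samples, about two plates weekly, each with standards and low and high controls. Compare fifteen or so with the ELISA, expecting correlation but possibly lower values.

To show that the signal is vasopressin, check that 1 µM tolvaptan blocks it and that cells without V2 stay quiet. Explants release other things that raise cAMP, and any stimulation drugs need testing alone too.

Collect into low-bind tubes with BSA, chill promptly and freeze once, because picomolar peptide is easily lost.

If 20 pM samples remain undetectable by week 7, use half-area plates with 50% sample, or collect into less volume. C18 extraction of pooled samples is the fallback, and it also removes the potassium.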